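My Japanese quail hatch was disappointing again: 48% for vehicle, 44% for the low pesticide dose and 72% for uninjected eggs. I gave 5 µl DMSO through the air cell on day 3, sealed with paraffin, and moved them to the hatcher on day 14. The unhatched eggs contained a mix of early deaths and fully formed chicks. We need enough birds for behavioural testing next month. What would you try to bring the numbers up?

The injection is the likeliest problem, since both injected groups did equally badly. I'd try these changes, in order:

1. Reduce the DMSO. Five microlitres is a lot for a quail egg and could explain the early deaths. Use 1 µl made up to 10 µl with sterile saline, or 5 to 10 µl of sterile corn oil if the pesticide precipitates.
2. Inject before incubation, if your design allows, to avoid disturbing day 3 embryos. Otherwise, warm the solution, enter only 1 to 2 mm and return eggs within ten minutes. Seal each egg and lay it on its side before injecting the next, then incubate it that way, since an upright embryo floats just beneath the DMSO. This is a chicken precaution and may not help quail, but it costs nothing.
3. Use just a dot of paraffin, because wax spread over the air cell restricts breathing near hatch.
4. Check humidity if uninjected chicks also died fully formed. Aim for about 50%, then 65 to 70% with the hatcher kept shut. Day 14 transfer is fine.

With incubation taking 17 to 18 days, I'd make these changes in your main batch now and add 20 uninjected and 20 saline-injected eggs. Candle on day 7 and open all failures. Poor saline survival implicates technique or sealing, while losses confined to vehicle eggs implicate the solvent.

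Use eggs under a week old and budget on a 45% hatch, setting about 55 per group for 20 birds. If you fall short, test two batches with every treatment represented in each.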